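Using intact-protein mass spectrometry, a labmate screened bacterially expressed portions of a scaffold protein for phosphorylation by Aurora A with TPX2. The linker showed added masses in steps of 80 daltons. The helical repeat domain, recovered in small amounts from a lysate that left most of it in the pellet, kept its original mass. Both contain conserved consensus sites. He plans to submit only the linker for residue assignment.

Most of the repeat domain was in the pellet, which raises doubts about the folding of the remainder. A correct mass cannot settle that, and a misfolded domain may stay unmodified while a shorter piece reacts readily.

He should express a roughly 120-residue piece around each cluster, with ends in loops, and measure it beside the longer construct. Any reproducible, kinase-dependent shift earns those conserved sites a place alongside the linker's, however heavily the linker is modified. Because trimming can uncover buried residues, he should then look for the modification in native scaffold.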